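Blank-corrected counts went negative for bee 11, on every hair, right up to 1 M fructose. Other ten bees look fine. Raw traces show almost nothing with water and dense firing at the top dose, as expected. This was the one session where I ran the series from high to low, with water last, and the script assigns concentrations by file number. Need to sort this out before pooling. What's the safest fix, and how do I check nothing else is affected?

The script has almost certainly labelled bee 11's series backwards, treating the 1 M response as the blank and subtracting it from everything else. The safest fix is to correct the labels and rerun from the raw data. Don't flip the signs or rename the raw files, since the wrong blank was subtracted and the original names preserve the recording order.

Save the current output, then make a lookup sheet with one row per file, giving bee, hair, concentration and presentation order. Fill it in from your notebook and the acquisition timestamps, rather than from how strong the responses look. Watch for repeated or aborted contacts, which would shift the numbering. Have the script read that sheet for all eleven bees and stop with an error if a file is unlisted, listed twice or has no matching blank.

After rerunning, the other ten bees should come out exactly as before. Bee 11's uncorrected count for each file should also be unchanged, with only the labels and subtraction differing. Count water and 1 M by hand for one or two hairs and confirm that the difference matches the new output. Small negatives at the lowest doses can be ordinary variation, but if large ones remain, print out which file is being used as each hair's blank.

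To check the rest, compare the number of files per hair with your notes and plot uncorrected counts in recording order for every bee. A skipped or extra file can mislabel doses while still giving a plausible curve. Check any other experiments that used this script too, and regenerate any summaries that included bee 11.

You can then pool, noting the reversed order. Starting at 1 M may have reduced later responses through adaptation, which relabelling won't undo, so run the analysis with and without bee 11. If the conclusion changes, report both, and ideally record a replacement bee in ascending order.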